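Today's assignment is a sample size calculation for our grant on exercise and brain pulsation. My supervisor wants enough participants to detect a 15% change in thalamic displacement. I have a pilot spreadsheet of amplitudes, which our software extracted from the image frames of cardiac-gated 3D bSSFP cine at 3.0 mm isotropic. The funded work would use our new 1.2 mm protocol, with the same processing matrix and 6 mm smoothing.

I cannot safely take 15% of that pilot mean as my target difference. With phase-based optical flow, voxels beyond about 1.8 mm can exaggerate displacement even under matched processing. Motion is inferred from brightness, so mixing tissue with fluid may add apparent movement. An inflated target could leave us underpowered. The mechanism is unproven and no conversion exists, so I will ask for repeated pilot scans at 1.2 mm and take both mean and variance from those. Scanning one participant twice at 3.0 mm as well will check the old protocol.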